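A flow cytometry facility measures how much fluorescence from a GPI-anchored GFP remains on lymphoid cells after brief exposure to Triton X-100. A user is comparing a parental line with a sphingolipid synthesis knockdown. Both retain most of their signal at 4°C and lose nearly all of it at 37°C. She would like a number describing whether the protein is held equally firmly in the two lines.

Define retention as R = (F − B)/(F₀ − B₀), where F and F₀ are median fluorescence with and without detergent, and B and B₀ are the corresponding readings from nonfluorescent cells.

Retention falls with warming. As an illustration, write R(T) = 1/[1 + exp((T − M)/w)], where M is the temperature of half release and w sets the transition's width. Weaker association lowers M.

Far below both lines' midpoints, R approaches 1 regardless of M. Far above them, it approaches 0. The existing readings can thus agree despite very different midpoints. The curves separate most between the midpoints, where parental cells are starting to lose signal and a weakened line has lost most of it.

Locate that starting loss with a parental temperature series. Centre it on 20°C, which is only a guess for this instrument and cell type. Hold the chosen temperature and exposure time constant, measure R in at least three independent cultures per line, and use Welch's t-test. Confirm that cytosolic GFP washes out. Lower R indicates weaker detergent resistance, an indirect measure of raft association.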